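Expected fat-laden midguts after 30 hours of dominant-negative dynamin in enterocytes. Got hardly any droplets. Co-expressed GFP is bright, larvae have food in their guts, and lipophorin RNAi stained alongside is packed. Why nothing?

Most likely 30 hours is too long and you've missed the accumulation. With dominant-negative dynamin, droplets rise within three hours, fill most of the posterior midgut by about six and are largely gone by 24. A prolonged block may also impair lipid uptake while earlier stores get used up, though that explanation is untested. Lipophorin RNAi gives sustained retention, so that control clears your stain but not your timing. Food in the lumen also doesn't prove that the larvae are still eating or absorbing.

For a quick first look, just do six hours, shifting onto prewarmed food. Stage and diet may move the peak, so to find yours, look at 0, 3, 6, 9, 12 and 30 hours, with about ten guts each and identically treated driver controls. Stagger induction so that all are feeding larvae of the same stage at dissection, and compare the same posterior midgut region. Work at the earliest strong time point.

Alongside that, put some 30-hour larvae on blue food for 30 minutes. Little dye intake means that feeding or transit has stalled. Phalloidin and DAPI will show whether the epithelium is damaged. Either problem calls for shorter or weaker induction.

The other real possibility is an ineffective block, since GFP only shows that the driver works. If no time point gives droplets, incubate live, opened guts with fluorescent dextran or FM4-64 and check whether uptake falls in GFP-positive cells. If it doesn't, verify the stock or try another insertion. If yours is the temperature-sensitive allele, make sure the food itself reaches about 32°C.

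Should endocytosis be blocked early in healthy, feeding larvae with still no droplets, make clones so that you can compare neighbouring cells in a working gut, again within hours of induction. A negative there would be good reason to think that export doesn't need dynamin under your conditions.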